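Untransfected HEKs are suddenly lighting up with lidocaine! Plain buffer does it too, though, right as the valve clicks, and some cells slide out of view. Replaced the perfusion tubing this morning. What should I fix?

This is almost certainly a flow artefact. The new tubing is probably delivering a surge when the valve opens, and HEKs respond to shear with a calcium rise. Moving cells can also produce false signals.

Check that the bore and length match the old tubing, then collect the output from each line for a minute. Lower the reservoirs or add a restrictor until they all match your previous rate, or about 1 to 2 mL/min for a typical small chamber. Aim the inlet at the chamber wall, away from your field, and keep buffer running continuously so that switching never starts flow from a standstill.

If there's still a jolt, look for trapped air and reprime every line, including the valve and manifold. Then check that taut tubing isn't passing the click to the chamber, and that suction keeps the bath level steady.

Test on a fresh coverslip by switching between two lines of the same buffer. If the response disappears with slower flow, it was shear. If it persists with the inlet directed into a waste beaker, it's vibration. Should you need data today, gentle pipette additions with matched buffer controls will do, and poly-D-lysine will help the cells stay put.

Once buffer switches are flat, retry lidocaine with its pH matched, since millimolar concentrations can have their own effects on untransfected cells.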